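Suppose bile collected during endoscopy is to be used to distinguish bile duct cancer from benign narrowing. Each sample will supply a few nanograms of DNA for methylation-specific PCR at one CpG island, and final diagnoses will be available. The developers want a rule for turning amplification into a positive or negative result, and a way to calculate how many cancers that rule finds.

An assay reads one region of one converted strand. In low-input prostate cancer urine DNA, assays on different regions and strands often detect different patients, so one alone misses cases. For bile, treat the overlap as unknown and run such a pair, A and B.

Accepting either gives P(positive) = P(A) + P(B without A), with A the more sensitive assay. Among cancers, the last term is sensitivity gained. Among benign cases, it is specificity lost. In urine, the gain is usually larger. Measure both in bile, and keep B, counting the island once, where the added cancers justify the false positives.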